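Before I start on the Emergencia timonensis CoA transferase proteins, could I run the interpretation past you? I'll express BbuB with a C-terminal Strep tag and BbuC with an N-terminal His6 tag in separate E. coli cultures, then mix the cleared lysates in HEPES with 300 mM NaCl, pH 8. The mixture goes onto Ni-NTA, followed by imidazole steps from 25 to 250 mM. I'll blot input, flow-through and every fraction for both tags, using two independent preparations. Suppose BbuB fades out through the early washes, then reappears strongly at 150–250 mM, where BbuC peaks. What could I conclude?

Your Strep blot reports where BbuB comes off the column, so the question is what held it there. If it had no affinity for BbuC or the resin, you would see it in the flow-through and then in steadily weaker washes. Simple carryover cannot fade away and then return strongly, so your pattern would indicate a retained population released along with BbuC.

The main alternative is that BbuB binds the resin itself, through surface histidines or as an aggregate. A Strep tag has no useful nickel affinity, and most incidental binders leave at roughly 20–60 mM imidazole, with 300 mM NaCl also suppressing ionic sticking. To explain your result, BbuB would need to bind about as tightly as a His6 protein and happen to elute in the same fractions. That is possible but unlikely. Mixing BbuB lysate with empty-vector lysate and running the same column would test it directly.

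The other possibility is that the late Strep signal is something else, such as cross-reaction with concentrated BbuC or, if you detect with Strep-Tactin, the biotinylated E. coli protein BCCP. BCCP runs near 22 kDa and should not follow BbuC, while cross-reaction would have to be substantial to give a strong band at BbuB's size. Neither is likely, and a lane of BbuC-only eluate would cover both.

You could reasonably conclude that BbuB associates with BbuC, forming a complex that assembles after separate expression and survives washing in 300 mM salt. The early BbuB would be excess or unassembled protein, and would not count against that. I would include the BbuB-only column to confirm dependence on BbuC. Direct contact is the likeliest explanation, although a lysate pull-down does not prove it, and the blots would not establish stoichiometry or CoA transferase activity. For those, take the eluate on to size-exclusion chromatography with a stained gel and an activity assay.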